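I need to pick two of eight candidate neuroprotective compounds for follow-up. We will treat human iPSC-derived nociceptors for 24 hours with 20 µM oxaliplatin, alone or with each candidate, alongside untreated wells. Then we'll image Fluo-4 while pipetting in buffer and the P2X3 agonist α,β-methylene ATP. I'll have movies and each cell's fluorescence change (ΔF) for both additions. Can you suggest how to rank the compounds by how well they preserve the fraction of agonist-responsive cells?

Most people would start by counting cells above each well's buffer mean plus three standard deviations (SD) and ranking the percentages. Here that could reward the wrong compound. After this oxaliplatin exposure, some nociceptors give real calcium responses to buffer. They push the cutoff up, and agonist responses below it are missed. A candidate that merely quiets buffer responses would lower the cutoff and could appear to rescue P2X3. The buffer effect is known in one line and pipetting setup, so look for it in yours.

1. Keep acquisition settings identical throughout. Before comparing compounds, choose one ceiling above untreated buffer noise and below clear agonist responses.
2. Calculate the buffer mean + 3 SD for every well, and plot it by condition within each plate.
3. Examine the traces and movies behind the largest buffer signals. If the spread comes from drift or movement, keep the higher cutoff and fix the acquisition, since capping would admit false positives.
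4. Elsewhere, count cells whose agonist ΔF exceeds the calculated cutoff or the ceiling, whichever is smaller. This is the key step, because it limits how far buffer activity can move the bar between conditions.
5. Tabulate the percentage of cells whose buffer ΔF exceeds the ceiling. They can inflate agonist counts, so calculate responder fractions again without them.
6. Rank candidates by how far they move the fraction from the oxaliplatin-only value toward the untreated value. Repeat uncapped and at several ceilings to see whether scoring changes the order.

The cap is workable, but how many true responders it brings back remains unsettled. Don't expect it to erase the deficit, as P2X3 responses fall after 20 µM oxaliplatin even with capping. I would also leave out tetrodotoxin. At 3 µM it removes buffer responses and spares TRPV1, but that has not been established for P2X3 responses.

Advance the two best compounds whose benefit holds across ceilings and without the buffer responders.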